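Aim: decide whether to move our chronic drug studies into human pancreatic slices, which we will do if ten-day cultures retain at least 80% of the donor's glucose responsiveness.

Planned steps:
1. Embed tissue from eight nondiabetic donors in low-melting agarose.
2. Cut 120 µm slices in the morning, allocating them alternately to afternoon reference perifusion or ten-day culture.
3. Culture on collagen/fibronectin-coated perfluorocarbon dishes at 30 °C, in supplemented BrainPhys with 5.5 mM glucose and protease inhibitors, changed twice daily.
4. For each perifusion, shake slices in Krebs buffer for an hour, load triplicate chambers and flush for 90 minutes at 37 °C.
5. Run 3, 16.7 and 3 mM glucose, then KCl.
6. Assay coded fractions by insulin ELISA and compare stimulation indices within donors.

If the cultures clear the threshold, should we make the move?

Clearing 80% could mean that the cultures stayed healthy or that the comparison was too easy, so I want to examine both sides of it. Culture at 30 °C could suppress secretion, and supplemented medium may contain insulin, but an hour in Krebs buffer and 90 minutes of flushing at 37 °C should rewarm the tissue and remove carryover. Alternate allocation and comparisons within donors reasonably handle uneven islet distribution.

The reference worries me more. Those slices are tested only hours after organ ischemia, embedding and cutting. Damaged beta cells can leak insulin, raising apparent basal secretion, while stressed survivors may respond weakly to glucose. Both effects lower the stimulation index. Washing removes insulin already released, but it does not ensure that cells have recovered. The cultured slices, meanwhile, have had days to recover and shed damaged cells.

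As a purely illustrative example, tissue might have an index of three on the cutting day, six after recovery and three on day ten. It would appear to retain everything despite losing half its responsiveness. Every donor could share this bias, and KCl would not reliably expose it, because depolarization bypasses the glucose metabolism that injury impairs.

I also notice that the index can conceal a shrinking response. If many beta cells die during culture, basal and stimulated secretion may fall together, leaving their ratio intact. Normalizing to KCl or final insulin content could hide the same loss. For chronic drug studies that matters, since treatments would be tested on a dwindling population of survivors. Fortunately, the planned fractions already contain the information needed to check this.

I would not move on the present threshold alone. I think a depressed reference is a substantial risk, although I am unsure of its size. I would add a reference perifusion after roughly 24 hours of recovery and judge retention against the higher of the two early values. I would also require absolute glucose-stimulated insulin output from matched slices to hold up before moving.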